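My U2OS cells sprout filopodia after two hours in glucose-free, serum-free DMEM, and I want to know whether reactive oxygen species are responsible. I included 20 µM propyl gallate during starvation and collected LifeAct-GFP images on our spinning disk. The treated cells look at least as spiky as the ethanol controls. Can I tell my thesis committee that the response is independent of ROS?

No. Propyl gallate enhances this response, probably by mimicking superoxide dismutase and making more of the actual signal, extracellular H₂O₂.

Remove that molecule directly by starving cells with and without 60 µg/mL catalase. Also give fed cells 0.2 mM H₂O₂ for two hours, and starve cells with propyl gallate plus catalase, keeping ethanol equal. If catalase suppresses filopodia induction and peroxide reproduces it, H₂O₂ mediation is supported. Cancellation of the gallate increase strengthens the case. Evidence for that increase is limited, so measure its size in your own cells.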